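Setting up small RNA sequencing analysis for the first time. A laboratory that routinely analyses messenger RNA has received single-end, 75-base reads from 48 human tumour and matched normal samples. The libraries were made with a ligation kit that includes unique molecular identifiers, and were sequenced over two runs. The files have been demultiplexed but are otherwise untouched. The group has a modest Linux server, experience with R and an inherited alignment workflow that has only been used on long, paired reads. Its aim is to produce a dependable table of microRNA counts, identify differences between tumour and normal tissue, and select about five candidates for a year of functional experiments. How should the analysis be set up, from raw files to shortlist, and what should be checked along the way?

Build a dedicated small RNA workflow, because settings for long, paired reads mishandle 22-base inserts. Cutadapt, UMI-tools, Bowtie 1 and DESeq2 will all run on a modest server. Alternatively, nf-core/smrnaseq suits groups comfortable with Nextflow.

Confirm the kit's adapter and UMI layout first, since trimming can discard a UMI lying beyond the adapter. Extract UMIs, trim and keep inserts of 18 to 30 bases. Align to the genome with at most one mismatch, retaining multimappers because many microRNAs have several loci. Merge runs of the same library before deduplicating, then count each molecule once against mature miRBase or MirGeneDB annotations.

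Use miRTrace and MultiQC to check for a 22-base peak, adequate microRNA depth and low rRNA content. Inspect PCA plots for swaps and run effects, and confirm that tissue type isn't confounded with run.

Keep microRNAs with at least ten counts in roughly a quarter of samples. Fit patient plus tissue in DESeq2, adding run only if it varies within pairs independently of tissue.

Shortlist candidates with an FDR below 0.05, at least a twofold change, around 100 counts per million or more, and consistent direction across patients. Beware of blood or stromal signals such as miR-451a and miR-145. Before committing a year, confirm each in an independent cohort such as TCGA, by qPCR, and in the intended cell models.

Also search each candidate's mature sequence against the complete T2T-CHM13 assembly. A few, such as miR-1275 and miR-4466, match both their annotated gene and transcribed ribosomal DNA, which older assemblies mostly omit. Whether those repeats supply the mature RNA is disputed, so treat matches as possible sources and measure the microRNA after any knockout.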